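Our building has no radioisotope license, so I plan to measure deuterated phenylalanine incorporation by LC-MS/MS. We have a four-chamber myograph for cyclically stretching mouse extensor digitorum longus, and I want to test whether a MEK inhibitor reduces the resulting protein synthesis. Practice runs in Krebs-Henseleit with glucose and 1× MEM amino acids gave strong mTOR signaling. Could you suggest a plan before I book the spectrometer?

Fill the chambers with high-glucose DMEM (25 mM). Your practice buffer can give strong phosphorylation with no measurable synthesis response to stretch, and changing the detector does not change what the muscle makes. You could end up with no response for the drug to inhibit.

Begin without inhibitor. Equilibrate muscles at optimal length for half an hour at 37 °C under 95% O₂/5% CO₂, then run 90 minutes of intermittent 15% stretch alongside resting controls. Swap in fresh DMEM every half hour, including your tracer in the final period at 2.7 mM total phenylalanine. Estimate fractional synthesis per hour as protein-bound enrichment above background divided by (precursor enrichment × 0.5).

Verify that stretch raises this rate, since the medium recommendation comes from just one group and your readout differs. Use the effect and its spread to set sample size, and redo your signaling checks in DMEM.

Then cross rest and stretch with vehicle and inhibitor. Judge drug-treated stretched muscles against drug-treated resting ones, because MEK inhibition lowers basal p70S6K phosphorylation.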